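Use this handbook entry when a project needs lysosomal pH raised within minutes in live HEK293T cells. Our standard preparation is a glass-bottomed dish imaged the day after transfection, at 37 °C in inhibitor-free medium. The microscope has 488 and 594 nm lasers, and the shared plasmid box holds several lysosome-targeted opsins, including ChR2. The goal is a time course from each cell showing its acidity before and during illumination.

The medium contains no inhibitor, so V-ATPase will be pumping throughout. In that state ChR2 acidifies lysosomes within roughly one to three minutes, despite conducting protons. It raises their pH only when the pump is blocked.

1. Transfect mCherry-tagged lysosomal NpHR3.0 together with lysosomal pHluorin. This chloride pump raises pH without drugs, and choosing it is the most consequential step.
2. Prepare dishes expressing only the tag and reporter, to reveal effects of light alone. Add plasma-membrane and nonconducting opsin controls to test the need for location and ion flow. None of these isolates pH from voltage or other ions.
3. Acquire a baseline under dim 488 nm light, then stimulate at 594 nm. Expect gradual brightening over one to three minutes, because pHluorin becomes less quenched as acidity falls.
4. Calculate F/F0 by dividing background-subtracted fluorescence by its prestimulation value. This allows comparison between cells of different brightness, but quoting pH units requires calibration.
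5. Reduce laser power to the lowest setting that gives a clear response with flat tag-and-reporter controls, to limit light artefacts.
6. Verify the direction before interpreting anything downstream. Support for these directions comes from few replicates in one line, and the duration of the shift is unknown. Repeat unexpected results with bafilomycin A1, since a reversal points to V-ATPase.
7. Use DQ-BSA for a slower functional check, expecting less degradation. A single cathepsin can mislead because B and L respond oppositely. For stimulation lasting up to six hours, use 80 ms yellow pulses at 5 Hz and about 2 mW/cm².
8. If you need the opposite shift, use lysosomal ArchT with the same optics. Expect dimming within about a minute after two hours in 1 µM bafilomycin. Further acidification of resting lysosomes is hard to see because the reporter is already quenched.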